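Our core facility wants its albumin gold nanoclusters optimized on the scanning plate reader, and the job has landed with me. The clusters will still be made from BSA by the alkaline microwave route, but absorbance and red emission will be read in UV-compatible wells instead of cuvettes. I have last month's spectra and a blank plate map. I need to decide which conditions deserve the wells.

Filling the plate with ever more thoroughly stripped albumins would miss something. Removing foreign proteins helps a lot, whereas removing bound fat hurts a little. Easier unfolding will not rescue defatted BSA, because the reaction unfolds both kinds similarly.

My first rule is therefore to use nothing below 98% purity. One row goes to non-defatted BSA, the sensible choice without additives. Four rows go to defatted BSA with increasing palmitic acid.

For each grade, I'll stir 1 mL of protein at 40 mg/mL with 1 mL of 10 mM chloroauric acid for 90 seconds, then for another 90 with 0.2 mL of 1 M NaOH. Ten seconds at 150 W and a 20-minute rest finish it.

Conveniently, palmitic acid works on freshly formed clusters, so one reaction supplies the whole series. Each quarter of the defatted batch holds 10 mg of protein. Using equivalents × protein mass × 256/66,400, doses of 0, 1, 2 and 6 require 0, 2.6, 5.1 and 15.4 µL of 15 mg/mL ethanolic stock. I'll top each addition up to 15.4 µL with ethanol so that solvent cannot explain a difference. The top dose should be about a quarter brighter.

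Raw well counts also depend on concentration, so I need yields. I'll plate equal volumes of dilute samples, blanks and tryptophan, excite at 280 nm, and integrate the corrected band around 650 nm, leaving out protein emission. Then QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², with I the emission area, A absorbance, n refractive index and r tryptophan.

All rows must share a synthesis date, since refrigerated, undialyzed clusters peak near day four and fade by half within about a month. Support beyond one supplier is lacking, so my own dose trend will decide. If well scatter hides it, I'll use a cuvette.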